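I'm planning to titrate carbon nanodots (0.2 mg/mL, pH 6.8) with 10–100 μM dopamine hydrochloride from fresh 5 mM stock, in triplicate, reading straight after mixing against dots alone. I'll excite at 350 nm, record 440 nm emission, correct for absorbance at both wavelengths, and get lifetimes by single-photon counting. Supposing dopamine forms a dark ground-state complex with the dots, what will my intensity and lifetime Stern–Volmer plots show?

The mixtures contain dopamine that the reference lacks, so any emission from it would not cancel. However, dopamine absorbs near 280 nm and emits near 320 nm, and is barely excited at 350 nm. Its oxidation products can emit in the blue, but would need to supply several percent of the dots' signal to distort the plots. With fresh stock, pH 6.8 and immediate readings, that is unlikely, and any small added absorption is covered by the correction.

The additions also dilute the dots, but only by 2% at 100 μM, which is easily corrected. Collisional quenching is similarly small: even at the diffusion limit, a lifetime of roughly 5 ns gives a change of about 0.5%.

The intensity plot, F₀/F against dopamine concentration, should therefore rise approximately linearly from 1, with a slope equal to the apparent association constant, provided binding is simple and free dopamine is close to the amount added. An inaccessible fraction of dots would bend it downwards at higher concentrations. The lifetime plot, τ₀/τ, should stay flat at 1, because complexed dots emit nothing and the remaining dots decay normally. That combination is the expected signature of static quenching.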